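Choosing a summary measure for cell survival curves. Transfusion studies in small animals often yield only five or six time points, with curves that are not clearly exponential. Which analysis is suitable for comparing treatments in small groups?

Use the area under the curve for each animal, calculated by the trapezoidal rule over the same time window. It assumes no curve shape and works with five or six points. Where possible, express survival relative to the injected dose or a co-injected control, so early losses count. Normalizing to the first bleed hides them, and can give values above 100% if sequestered cells later return.

Compare groups with Welch's t test (Welch's ANOVA for several), reporting the difference, its 95% confidence interval and the individual curves. Rank tests have little power with three or four animals per group.

Recovery at a prespecified time, usually 24 hours, is better for comparison with storage studies. If samples are missing or the timing of clearance matters, use a mixed model with categorical time, treatment, their interaction and a random effect for animal.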